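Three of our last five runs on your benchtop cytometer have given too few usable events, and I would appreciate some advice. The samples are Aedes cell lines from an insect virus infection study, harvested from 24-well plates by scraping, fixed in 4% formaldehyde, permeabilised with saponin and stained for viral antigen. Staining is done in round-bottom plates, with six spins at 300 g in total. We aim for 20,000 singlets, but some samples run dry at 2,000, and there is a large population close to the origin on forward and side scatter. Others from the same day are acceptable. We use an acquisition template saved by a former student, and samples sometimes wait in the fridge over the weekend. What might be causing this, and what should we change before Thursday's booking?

My best bet is that scraping is breaking cells, giving the debris near the origin, and the six spins are then losing many of the survivors. I'd make these changes, in order of priority.

1. Harvest gently. Pipette loosely attached cells off or use Accutase, and collect the medium too, since infected cells may detach. Count before fixing and aim for 500,000 to a million cells per sample, pooling wells if needed.

2. Reduce washing losses. Fixed, permeabilised cells pellet poorly, so use 600 to 800 g for five minutes after fixation, ideally in V-bottom plates. Include 0.5 to 1% BSA in the buffers and leave about 20 µl above each pellet.

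3. Check for infection damage. If the poor samples are mostly infected wells or late time points, the cells may be dying before harvest. Inspect the wells first, and harvest earlier or lower the dose if they look sparse.

4. Check the template. Fixation and permeabilisation alter scatter, so intact cells could be falling outside the old gate. Reset the gains, threshold and gates on fully processed uninfected cells, and make sure the stopping rule counts singlets.

5. Standardise storage. Fix for 15 to 20 minutes, wash, and refrigerate in PBS with BSA. A weekend is usually fine that way, but avoid leaving cells in fixative or saponin.

Before Thursday, harvest spare wells by scraping and by the gentler method, then split each between the old and new spin speeds. Count at harvest and after the last wash. Low starting counts implicate the culture or harvest, while a large drop implicates the washes.

Bring a processed sample stained with DAPI or another DNA dye the instrument can detect. Intact cells will show clear DNA peaks, whereas most debris will be dim, which tells us whether the gate is missing cells. If samples still run short, 5,000 singlets is usually enough to measure percentage infection unless positives are rare.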